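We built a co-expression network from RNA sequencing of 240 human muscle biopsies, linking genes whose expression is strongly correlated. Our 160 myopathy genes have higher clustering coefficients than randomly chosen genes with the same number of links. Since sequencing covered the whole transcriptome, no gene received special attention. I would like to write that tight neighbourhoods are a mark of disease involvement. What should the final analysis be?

Compare against non-disease genes with the same functions. Myopathy genes concentrate in processes such as contraction, whose members are co-expressed regardless of disease. Neither transcriptome-wide measurement nor degree matching removes that.

Draw 160 annotated non-disease genes. Because each carries several annotations, match by proposing random single-gene swaps, accepting only those that reduce the summed squared differences from your set's counts across several dozen broad Gene Ontology processes. Continue until that sum plateaus, and build 1,000 sets independently. Claim clustering beyond annotated function only if your median is extreme among theirs.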